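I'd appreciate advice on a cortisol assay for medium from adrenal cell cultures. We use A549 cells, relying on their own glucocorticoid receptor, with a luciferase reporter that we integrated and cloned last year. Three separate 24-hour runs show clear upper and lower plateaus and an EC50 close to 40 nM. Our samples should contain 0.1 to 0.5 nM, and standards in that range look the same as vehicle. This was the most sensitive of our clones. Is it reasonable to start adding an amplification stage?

Yes, go ahead. I would hesitate if the curve came from transiently co-transfected receptor and reporter plasmids, since that format can greatly understate sensitivity, probably through uneven copy numbers. Your receptor is endogenous and your reporter is integrated in a clone, so that explanation is unavailable. The EC50 describes the cells you actually intend to use.

The shortfall also fits the arithmetic. With a Hill slope of 1, the fraction of the response range is c/(c + EC50), where c is concentration. Your samples would produce only about 0.25% to 1.2%.

Have the glucocorticoid-responsive promoter drive a transactivator, which in turn drives luciferase, and establish that circuit in stable cells. Run them beside the present clone with vehicle and a full cortisol series in triplicate, adding extra points between 0.1 and 0.5 nM. Amplification can raise background too, so accept the new line only if those points are graded and lie above its own vehicle mean plus three standard deviations.

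Finally, confirm that a receptor antagonist blocks the signal and that performance holds in adrenal culture medium and with passaging.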